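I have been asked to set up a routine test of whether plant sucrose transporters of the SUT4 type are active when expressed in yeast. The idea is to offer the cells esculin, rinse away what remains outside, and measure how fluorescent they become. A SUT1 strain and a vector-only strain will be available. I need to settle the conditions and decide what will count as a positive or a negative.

Substrate concentration is my biggest decision. The customary 1 mM is fine for SUT1, but can leave a working SUT4 looking like vector. This is known for potato StSUT4 in yeast, where 8 mM reveals the uptake. Low affinity for esculin is the probable reason: with v/Vmax = S/(Km + S), I would get little signal far below Km. SUT1 works at either concentration, so it can't vouch for a negative.

I'll begin with 8 mM, making sure it all dissolves, in 25 mM citrate or phosphate. I'll set the pH to 5, where SUT4 takes up more than at the pH 3 used for SUT1, and keep high calcium out.

Each pellet gets 200 µL of that solution and 60 minutes of shaking at 30 °C. Next come a five-minute spin at 1,300 × g and two washes in 200 µL of phosphate buffer. I'll excite at 367 nm, read at 454 nm and divide by OD600. My baseline must be vector cells that saw just as much esculin.

To show specificity, I'll include 20 mM sucrose during uptake, with separate wells for 20 mM glucose and sorbitol. Sucrose ought to cost me around half the signal, and the others around a tenth.

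Labs disagree in their results, and 8 mM isn't an established minimum or optimum. Each new transporter therefore gets one plate beside SUT1 and vector, at 1 and 8 mM, with and without the competitors.

A blank SUT1 means I fix the assay. When only the candidate is blank, I'll check that it reaches the plasma membrane and then try radiolabelled sucrose, remembering that some real transporters, such as monocot type II proteins, don't carry esculin. For routine use, I'll keep the lowest concentration that yields sucrose-sensitive uptake above vector.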